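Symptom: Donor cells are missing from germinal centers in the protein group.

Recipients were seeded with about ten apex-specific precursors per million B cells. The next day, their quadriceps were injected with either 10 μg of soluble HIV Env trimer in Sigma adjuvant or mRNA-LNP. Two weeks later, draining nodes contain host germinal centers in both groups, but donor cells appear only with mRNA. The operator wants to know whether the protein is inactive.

Likely cause: Intramuscular delivery of this formulation can hide real priming activity, even when host germinal centers form.

Remedy: Repeat with 10 μg of trimer in 100 μL of PBS plus 100 μL of adjuvant, mixed for at least 25 minutes and injected intraperitoneally. Analyze spleens on days 8 and 13, retaining quadriceps injection as an extra route control. Before declaring the protein inactive, check epitope-specific serum IgG and an intraperitoneal control with about 100 precursors per million. Evidence for this effect is limited, so try other formulations by both routes.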